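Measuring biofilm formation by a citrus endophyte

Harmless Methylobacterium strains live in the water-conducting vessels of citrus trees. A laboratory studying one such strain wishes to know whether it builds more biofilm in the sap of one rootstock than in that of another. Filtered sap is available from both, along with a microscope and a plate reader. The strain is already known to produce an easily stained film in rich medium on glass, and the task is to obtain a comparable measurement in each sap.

The surface must be chosen before the saps are compared. Bacteria that coat plain glass in rich medium may barely adhere to it in sap, probably because it lacks the cellulose of a vessel wall. The resulting weak signal is easily mistaken for starvation. A layer of carboxymethyl cellulose (CMC) linked to dopamine can increase coverage severalfold.

1. Make the conjugate. To sodium CMC (10 mg/mL in 0.1 M MES, pH 5.5), add one-third volume of ethanol and one molar equivalent of the coupling reagent DMTMM. After 15 minutes, add 0.7 equivalents of dopamine hydrochloride. Stir at room temperature for a day, protected from light.

2. Purify it by dialysis against 1% NaCl (two days) and water (three days). Lyophilize and keep at −20°C. Absorbance at 280 nm, read against standards, should indicate about 2.5 dopamine groups per 100 glucose units.

3. Treat glass overnight at 37°C with 0, 5, 10 or 20 mg/mL aqueous conjugate containing 20 µL of 1 M NaOH per mL. Rinse three times. The highest concentration is the likeliest choice.

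4. Verify deposition with Calcofluor White or by water contact angle, which should fall from roughly 45° to 15°.

5. Incubate cells on each surface in both saps and in rich medium. Begin with OD600 0.1 and 24 hours at 28°C, adjusting for the strain, and record growth. Match every condition with a cell-free blank, as negatively charged CMC may retain positively charged dye.

6. Drain, apply 1% crystal violet for 25 minutes, and wash three times. Determine coverage (stained area divided by total area) in ten or more fields, using independent cultures. Compare the saps on whichever coating best distinguishes cultures from blanks.

7. If absorbance is wanted, extract with 200 µL of 95% ethanol, read at 590 nm, and subtract the blanks. Validate these readings by microscopy.

Experience with this coating is narrow, so the uncoated control must show whether a given strain benefits. Its performance on PVC and polystyrene is unknown, and static wells omit sap flow, which also affects biofilm.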